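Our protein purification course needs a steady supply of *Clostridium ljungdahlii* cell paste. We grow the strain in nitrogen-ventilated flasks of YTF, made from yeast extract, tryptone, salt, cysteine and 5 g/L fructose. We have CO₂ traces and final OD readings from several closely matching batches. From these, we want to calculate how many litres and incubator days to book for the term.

First derive what the medium supports. New cells need iron. Once it runs out, catalytic capacity stops increasing, so CO₂ output plateaus, resembling acid inhibition, while fructose still disappears.

At two CO₂ per fructose, your batch releases about 56 mmol/L. Each µmol of iron supports roughly 2.15 mmol before the plateau, so demand is 56/2.15 ≈ 26 µM. YTF supplies around 5.5 µM, depending on the lot, leaving about 20 µM missing.

Before booking, compare flasks with and without 5.6 mg/L iron(II) sulfate heptahydrate. Expect no plateau, roughly two-thirds more cells and half the incubation time.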